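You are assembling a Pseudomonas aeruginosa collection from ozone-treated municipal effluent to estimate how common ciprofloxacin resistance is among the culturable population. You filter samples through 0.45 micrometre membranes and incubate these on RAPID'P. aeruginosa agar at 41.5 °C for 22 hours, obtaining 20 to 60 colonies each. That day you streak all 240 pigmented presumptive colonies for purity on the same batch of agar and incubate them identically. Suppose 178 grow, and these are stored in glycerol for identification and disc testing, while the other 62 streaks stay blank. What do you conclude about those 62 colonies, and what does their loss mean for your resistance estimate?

The 62 failures are about 26 percent of the picks, which is too many to blame comfortably on missed colonies or a hot loop. They were transferred the same day to the same agar batch at the same temperature, so ageing and a change of medium are poor explanations.

Ozone injury is tempting, but it affected the founding cells. A visible colony is some twenty generations beyond that damage, and its cells have just been multiplying at 41.5 °C. A fresh P. aeruginosa colony should deliver enough healthy cells to grow at least at the start of a streak. Phage could destroy some transfers, but I would expect patchy growth or survivors more often than 62 clean blanks.

What did change is that the cells now touch the agar directly and grow alone. On the filter they sat above the selective medium, among retained effluent solids and neighbours that could supply nutrients or reduce exposure to inhibitors. Other species could grow with that shelter and fail without it. Colour is only presumptive, since other effluent organisms may have their own pigment or act on the chromogen. Failure under conditions designed for P. aeruginosa therefore points towards false presumptives, although it does not identify them.

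If so, they never belonged in the denominator, and losing them does not bias the estimate. If they were unusually fragile P. aeruginosa, the loss could matter, because efflux and envelope properties can affect both selective agent tolerance and ciprofloxacin susceptibility. I cannot score them as susceptible or assume that they match the survivors.

I read the 62 as mostly other organisms, and would calculate resistance among those of the 178 confirmed as P. aeruginosa, reporting the failures separately as unidentified. My one check would be a species-specific PCR on residue from about twenty of the failed colonies on the original membranes, with a few successful ones as positive controls. I am moderately confident that the loss leaves the estimate essentially intact, but frequent strong positives would overturn that reading.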